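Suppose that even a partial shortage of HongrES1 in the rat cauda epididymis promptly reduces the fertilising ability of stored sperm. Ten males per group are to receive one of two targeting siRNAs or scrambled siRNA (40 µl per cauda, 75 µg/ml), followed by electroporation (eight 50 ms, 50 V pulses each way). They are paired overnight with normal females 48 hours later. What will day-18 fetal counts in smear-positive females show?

The siRNA must first enter the cauda epithelium. Some will leak away or be degraded, and electroporation will reach only part of the tissue, so knockdown will be incomplete. Rapid clearance of free siRNA matters little, however, because strands loaded into the silencing complex usually act for several days in slowly dividing cells. Recovery before mating, at roughly 48–64 hours, is unlikely.

Less messenger RNA then means less secretion, but existing HongrES1 remains in the lumen and on sperm. This reservoir could soften the effect. To abolish it, protein levels would have to stay nearly normal for two days despite reduced supply, since even a partial shortage is assumed to act promptly.

The ejaculate draws on sperm stored in the treated cauda, so no transit delay intervenes. A positive smear establishes mating without selecting for fertilisation, and unfertilised eggs leave no fetuses. Surplus sperm may cushion the loss, while injury from the pulses is shared by the scrambled group.

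Both targeting siRNAs should therefore give fewer day-18 fetuses per smear-positive female than scrambled siRNA, through smaller litters and possibly more non-pregnant females. The reduction should be partial and greater with stronger knockdown. Smear-positive females without fetuses must be counted as zeros.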